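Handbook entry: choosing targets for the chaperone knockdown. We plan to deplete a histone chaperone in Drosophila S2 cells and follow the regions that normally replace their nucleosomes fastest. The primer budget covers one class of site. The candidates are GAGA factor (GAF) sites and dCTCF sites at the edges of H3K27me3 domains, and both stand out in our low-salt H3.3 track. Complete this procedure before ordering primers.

1. Set aside the H3.3 ranking. Despite genome-wide agreement, H3.3 can peak at dCTCF boundaries where replacement is locally slower.
2. Obtain S2 metabolic histone labeling (CATCH-IT), because it measures replacement directly.
3. Compare each class with its own flanks, since pooling hides opposite behaviors. Expect both signals to rise at GAF sites.
4. Account for nucleosome density, because depletion can lower labeling.
5. Choose by labeling, which will probably favor GAF. That expectation rests on averages from one cell line, so verify individual targets.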